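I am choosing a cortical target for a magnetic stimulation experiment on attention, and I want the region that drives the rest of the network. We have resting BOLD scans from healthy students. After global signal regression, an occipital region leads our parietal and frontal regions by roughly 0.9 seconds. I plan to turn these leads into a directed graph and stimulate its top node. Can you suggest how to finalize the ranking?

BOLD records activity through vessels that respond at different speeds, so simultaneous input can create apparent leaders. Your lead most likely reflects this more than blood transit or neural drive. Network signals carry similar delays, which global regression leaves behind. Before ranking, map each region's lag against the gray matter mean in unregressed data, then subtract the corresponding difference from each pairwise lead as an approximate correction. Findings differ between labs, so check whether a wide-field checkerboard reproduces the resting lag pattern in visual cortex. Do not choose a target whose lead vanishes after correction.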